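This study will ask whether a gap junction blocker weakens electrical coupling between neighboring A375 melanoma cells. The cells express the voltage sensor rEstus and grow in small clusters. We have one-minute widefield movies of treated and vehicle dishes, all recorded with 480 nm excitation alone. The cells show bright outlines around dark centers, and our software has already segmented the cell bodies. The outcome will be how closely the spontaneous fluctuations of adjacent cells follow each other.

We will use the existing cell-body regions. Restricting measurement to the plasma membrane would be necessary if we were converting F480/F400 into millivolts, because internal sensor can be nearly invisible at 480 nm yet bright at 400 nm, making cells read too depolarized. These movies involve no 400 nm excitation, so there is no denominator to inflate. A steady contribution from the interior also leaves a correlation coefficient unchanged.

The analysis will proceed as follows.

1. We will drop roughly the first second of each movie, while photoswitching settles.
2. We will trim each region to exclude its neighbors' membranes, since shared light would imitate coupling.
3. We will subtract background from each region's mean, fit a slow baseline F0 to account for bleaching, and calculate (F − F0)/F0.
4. We will compute the Pearson correlation for each adjacent pair, average within dishes, and compare treated dishes with vehicle dishes.

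We will report the result as a difference in synchrony, without assigning resting potentials.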